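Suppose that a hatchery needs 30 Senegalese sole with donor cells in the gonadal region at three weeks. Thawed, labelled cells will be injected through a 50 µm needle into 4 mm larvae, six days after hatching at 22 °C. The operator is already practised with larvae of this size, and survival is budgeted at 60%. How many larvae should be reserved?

Solution. Injuring such small fish is a natural fear, but the operator is experienced and the budget already allows for losses.

The calculation also needs a success rate, and that depends on how far the recipient has developed. Earlier is not always better, probably because a growing organ passes through a short phase in which it can take in foreign cells.

These larvae are still pelagic, and will give about 10% incorporation at best. The hatchery would need at least 30 / (0.60 × 0.10), or 500. Using the usual sole figure of 0.27 would leave it with fewer than half the fish it wants.

That figure belongs to larvae at the onset of metamorphosis, so move the injections to about day 10. Check development daily beforehand, and select larvae near 5.2 mm that have not fully settled. With the same cautious survival estimate, the requirement becomes 30 / (0.60 × 0.27), or 186. Reserve about 220 at that stage to leave a margin.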